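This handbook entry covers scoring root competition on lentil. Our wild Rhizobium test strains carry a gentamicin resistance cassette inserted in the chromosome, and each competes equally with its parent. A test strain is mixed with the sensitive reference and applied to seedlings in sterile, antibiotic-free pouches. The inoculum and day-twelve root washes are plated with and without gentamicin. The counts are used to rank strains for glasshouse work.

Selective counts understate a strain when its marker rides on a plasmid that cells lose during unselected growth. These cassettes are inherited with the chromosome and have been validated against the parents, so score the plates directly, with no retention correction.

1. Convert colony counts to colony-forming units per sample, because the two media may have been counted at different dilutions.
2. Take the resistant count as the test strain and the total minus that count as the reference. Subtraction works because the pouches contain only these two strains.
3. Divide resistant by total counts to obtain the test strain's share in the inoculum, p₀, and at harvest, p. Use the measured starting share, since mixtures are rarely exactly as intended.
4. Calculate [p/(1−p)]/[p₀/(1−p₀)] for each pouch. This expresses how the ratio of the strains has changed.
5. Average the log indices and give a confidence interval, treating pouches as the replicates because plates from one wash are not independent.
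6. Rank the strains. An index reliably below 1 indicates poorer colonisation than the reference under these conditions.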